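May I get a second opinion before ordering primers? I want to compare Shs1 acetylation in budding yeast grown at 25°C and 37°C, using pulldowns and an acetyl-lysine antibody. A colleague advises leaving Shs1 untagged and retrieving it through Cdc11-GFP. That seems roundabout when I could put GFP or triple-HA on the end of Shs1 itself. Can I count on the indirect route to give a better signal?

Yes. Untagged Shs1 recovered with Cdc11 gives a much stronger acetyl-lysine signal than Shs1 bearing either of those C-terminal tags. They probably disturb a tail needed for acetylation elsewhere in the protein, but the benefit holds whatever the cause. What you will measure is the Cdc11-associated pool.

Order the primers for Cdc11-GFP. Purify complexes from cultures at both temperatures, and confirm the native Shs1 band against a deletion strain. Base your temperature comparison on that band's antibody signal relative to its abundance on a silver-stained gel.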